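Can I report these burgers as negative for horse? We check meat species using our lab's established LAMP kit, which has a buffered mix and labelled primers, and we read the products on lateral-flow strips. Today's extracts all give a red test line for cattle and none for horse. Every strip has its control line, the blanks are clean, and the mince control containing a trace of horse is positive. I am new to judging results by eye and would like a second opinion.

Check what produces the colour before deciding anything. When it comes from a pH indicator, one weak primer set can amplify in a food extract without releasing enough acid to show. Such assays need each target validated in spiked food, and doubtful negatives confirmed another way.

Your red lines come from the capture of labelled product, so they do not depend on acidification. With valid strips, clean blanks, cattle detected and the trace control positive, read them as the kit directs. Report horse DNA as not detected at the kit's limit, without further testing.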